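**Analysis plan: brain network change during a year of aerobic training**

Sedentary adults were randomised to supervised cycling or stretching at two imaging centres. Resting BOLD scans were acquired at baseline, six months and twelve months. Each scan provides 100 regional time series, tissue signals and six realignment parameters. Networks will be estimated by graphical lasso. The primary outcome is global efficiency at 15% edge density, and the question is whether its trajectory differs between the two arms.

**Rationale.** Head movement may change across visits and between arms. Graphical lasso metrics are sensitive to it at approximately 5–25% density, which includes our primary outcome, and become largely insensitive only above that range. Entering the global signal as an additional node appears to condition it away, yet leaves this sensitivity unchanged. We will therefore remove it by regression before estimating networks.

**Procedure.**

1. Each scan will be cleared of drift, white matter and cerebrospinal fluid signals, and 24 motion terms: six realignment parameters, their values one frame earlier, and the squares of all twelve. Motion dependence is expected to persist, even with frame censoring.

2. Each regional series x will be fitted as x = a + b·g + e, with g the global signal. Only the residuals e will enter graphical lasso. This is the principal safeguard, and it may precede or follow temporal filtering.

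3. A parallel dataset will omit step 2, because global regression can distort group differences. Both will be reported.

4. Penalties will be tuned per scan to give matched densities from 2% to 50%. Matching alone does not control motion.

5. At every density and visit, efficiency will be correlated with mean framewise displacement in both datasets. We will resample participants with all their scans, recompute both correlations in each resample, and obtain an interval for the difference.

6. If a global node is explored, we will record whether it gains edges and whether any regional edges change.

7. The computed metrics will be modelled as efficiency ~ arm × visit + centre + mean displacement + mean connectivity, with a participant random intercept. Mean connectivity is the scan's average pairwise correlation. Edges will not be separately adjusted for these covariates.

**Limitations.** Evidence for step 2 with this estimator is thin and confined to young adults, so step 5 serves as our own check. Adjustment could remove true effects if training alters movement, and remaining motion associations may be partly neural.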